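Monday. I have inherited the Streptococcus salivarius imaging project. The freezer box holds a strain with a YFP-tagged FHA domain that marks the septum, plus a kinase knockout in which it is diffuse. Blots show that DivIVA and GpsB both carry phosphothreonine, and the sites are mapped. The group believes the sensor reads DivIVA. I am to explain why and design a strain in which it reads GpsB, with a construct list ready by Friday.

Most people would start by trading the +3 residues, and I am tempted too. But that preference describes peptides. Whole DivIVA might hold the domain at another surface, or offer far more usable phosphothreonine. Either way, it could keep the sensor after a swap while GpsB gains nothing.

I need to establish the target first. I will change each mapped threonine to alanine and measure the ratio of septal to cytoplasmic fluorescence. Shape defects can vary with medium, so I will inspect the mutants in the one we image in. I should not expect GpsB to take over when DivIVA's site is gone.

Next I want a few FHA domains with unlike preferences. If every one depends on DivIVA, abundance, accessibility, or slow phosphate removal becomes a serious possibility, though still a hypothesis.

I will make reciprocal −2 to +3 chimeras just to learn how much the motif contributes. They are interpretable only if both stay phosphorylated.

The main job is finding a second contact. I will give AlphaFold3 the domain with each full phosphoprotein. Two confident models would not surprise me, so I must read the interfaces and aligned error plots for something only DivIVA touches. A downstream helix meeting the loop between strands 7 and 8 is one possibility, but my own models must pick the positions.

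That means three more strains: a two-residue substrate change, a two-residue sensor change borrowed from a non-recruiting homolog, and the combination. Dimmer septa on each side, and dimmer still together, would fit a contact without proving one. I need blots for phosphorylation and sensor level, and I must look for bright clumps, because aggregation also drains the septum.

Only then will I try new domains, or GpsB carrying both surface and motif, with DivIVA's site removed. Any band must require the kinase and GpsB's threonine, and be retested with DivIVA restored if we need that strain. On Friday I will say that both routes are unproven.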